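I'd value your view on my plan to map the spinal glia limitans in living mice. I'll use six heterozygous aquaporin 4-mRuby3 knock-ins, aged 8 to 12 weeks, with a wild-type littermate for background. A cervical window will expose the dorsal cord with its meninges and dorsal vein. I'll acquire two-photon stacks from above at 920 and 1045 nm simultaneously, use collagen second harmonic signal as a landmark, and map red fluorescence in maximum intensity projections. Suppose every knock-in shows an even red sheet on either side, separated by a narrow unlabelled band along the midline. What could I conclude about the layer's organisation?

Two-photon imaging from above needs excitation light to reach a focus and emitted light to get back out. Blood scatters the first and both scatters and absorbs the second, so large vessels cast shadows. Your dorsal vein runs along the midline, above the glia limitans, exactly where the dark band would be. It would do this in every mouse, and a maximum projection hides the depth information needed to recognise it. The wild-type littermate only tells you about background.

So I'd conclude that aquaporin 4 forms an even sheet over the visible dorsolateral surface, with the midline unresolved. The band is most likely the vein's shadow, and wouldn't establish a gap.

I'd label the plasma and inspect orthogonal slices to see whether the band follows the vein's width and bends. Dural second harmonic signal can persist above the vein, so its presence wouldn't exclude shadowing. Transverse sections of perfused cord, with mRuby3 and GFAP staining, would show directly whether the layer continues beneath the vein and into the median sulcus.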